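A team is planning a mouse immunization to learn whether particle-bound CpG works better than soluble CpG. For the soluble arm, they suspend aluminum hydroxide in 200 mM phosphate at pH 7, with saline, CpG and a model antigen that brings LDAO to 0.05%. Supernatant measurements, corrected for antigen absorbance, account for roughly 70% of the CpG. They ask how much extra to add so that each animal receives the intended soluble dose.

At 200 mM phosphate, aluminum hydroxide is negative, leaving CpG unbound and exposed to LDAO. That much detergent can apparently precipitate it without visible cloudiness, even in neutral saline.

Write the total concentration as T = S + B + P, for soluble, bound and precipitated CpG. Then

1 − S/T = (B + P)/T.

The missing 30% could therefore be entirely P. An aluminum-free control suffers its own loss, Q, and reads C = T − Q, giving

1 − S/C = (B + P − Q)/(T − Q).

This reliably equals B/T only when both losses vanish. A top-up assumes that the soluble fraction stays fixed, which precipitation does not guarantee.

The effect is not seen consistently across laboratories, so measure Q. Process aluminum-free CpG with zero, reduced and 0.05% LDAO, and divide each blank-corrected supernatant reading by the detergent-free one. Choose a level where this ratio is one within error and the antigen stays soluble. Recheck with antigen over the storage period, since losses can persist at a few thousandths of a percent. Then remeasure S and set the dose.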